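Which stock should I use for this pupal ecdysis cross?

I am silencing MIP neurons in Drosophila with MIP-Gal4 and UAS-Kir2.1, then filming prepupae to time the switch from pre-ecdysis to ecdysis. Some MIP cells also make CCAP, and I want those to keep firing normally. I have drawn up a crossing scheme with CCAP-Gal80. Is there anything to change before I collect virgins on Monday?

Best answer: Start with Pburs-Gal80 or Burs-Gal80. Protection requires enough Gal80 in each cell, which a matching gene name cannot guarantee. CCAP-Gal80 leaves MIP-Gal4 partly active in abdominal neuromeres 1–4, whose CCAP neurons start ecdysis. Those cells also make bursicon, and either bursicon line suppresses the driver there. Expect the bursicon-negative CCAP/MIP cells in neuromeres 8–9 to stay silenced. This ranking rests on qualitative larval staining, so check it with MIP-Gal4 and UAS-mCD8-GFP at your filming stage. Spared cells should be CCAP-positive and GFP-negative, while your targets keep GFP.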